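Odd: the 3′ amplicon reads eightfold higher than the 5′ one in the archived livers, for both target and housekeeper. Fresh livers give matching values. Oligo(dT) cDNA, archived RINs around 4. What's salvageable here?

Relative expression among the archived livers is probably salvageable, especially for changes of twofold or more. Your pattern is what degraded RNA gives with oligo(dT): reverse transcription starts at the poly(A) tail and stops at the first break, so 5′ sequence is underrepresented. The matching values in fresh liver show that the primers are fine.

If you have RNA left, remake the cDNA with random hexamers, including the fresh samples, using equal inputs in one batch. Treat with DNase and include no-RT controls. Keep amplicons around 70 to 100 bp and similar in length, and normalise to two or three stable references. RNA with a RIN of 4 usually works well enough this way.

Try a few archived and fresh samples first, repeating your 3′ and 5′ assays. The present gap is about three cycles, and it should shrink to around one or less. If it persists, check whether the 5′ amplicons are longer than the 3′ ones and shorten them if so.

If only the cDNA remains, use assays close to the poly(A) site, ideally within about 300 bases and at similar distances for target and references. It's encouraging that both genes show the same bias, because much of it may cancel on normalisation. Check this by calculating target relative to housekeeper for each sample, once with the 3′ pair and once with the 5′ pair. Agreement supports the result for that target, though each new gene needs its own check.

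Either way, plot normalised expression against RIN or the 3′:5′ ratio within each group. A trend suggests that degradation is still affecting the numbers, so compare samples of similar quality or include integrity as a covariate.

I wouldn't trust absolute copy numbers, small differences or isoform ratios measured at different positions in the existing cDNA. And if all your cases are archived and all your controls fresh, normalisation can't separate biology from storage, so you'll need similarly archived controls.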